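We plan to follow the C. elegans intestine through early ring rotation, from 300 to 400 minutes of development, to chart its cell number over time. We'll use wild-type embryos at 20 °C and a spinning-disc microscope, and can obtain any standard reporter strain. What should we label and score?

Twitching often spoils embryo stacks, but your window closes before it starts.

Nuclear GFP is the obvious choice, and it means letting a part speak for the whole. That misleads when the sign can occur without the outcome, as when canadine disappears from heated broth well before its product, berberine, has finished forming. In this very tissue, dorsal and ventral nuclei can suggest rotation in cells that haven't turned.

You want cell number, though, and wild-type embryonic gut cells each have one nucleus, wherever it sits. Binucleate cells arise only after hatching, so your sign and outcome agree.

Go ahead with an intestinal nuclear GFP strain. Take stacks through the whole gut at regular intervals, count the nuclei, and plot each embryo's count against time.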